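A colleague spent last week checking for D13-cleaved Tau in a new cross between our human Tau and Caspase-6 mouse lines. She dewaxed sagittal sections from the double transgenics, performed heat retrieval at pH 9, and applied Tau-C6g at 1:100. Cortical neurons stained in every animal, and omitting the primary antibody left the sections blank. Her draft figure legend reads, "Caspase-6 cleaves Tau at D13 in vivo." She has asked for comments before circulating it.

Run frozen cortex on a denaturing western blot beside Caspase-6-digested recombinant Tau before making this claim. Under these staining conditions, Tau-C6g labels mouse brain that does not contain its epitope. Cross-reactivity can be perfectly consistent between animals, and it also disappears when the primary is omitted, so neither observation supports the legend.

To make the standard, she should treat about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours, setting aside untreated protein. For samples, she should homogenize double-transgenic, Tau-only and wild-type cortex in RIPA with protease and phosphatase inhibitors.

She also needs a check for false negatives. A portion of lysate containing human Tau should be heated for five minutes at 95°C and centrifuged to clear endogenous caspases. After acetone precipitation of the supernatant and resuspension in caspase buffer, 100 µg is digested like the standard.

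All controls then go on SDS-PAGE with about 20 µg of each sample. The membrane receives Tau-C6g overnight at 4°C, at a dilution that reveals the recombinant protein only after digestion. A light-chain-specific secondary avoids the mouse heavy-chain band near Tau. Companion blots should be probed for total Tau and with Tau12, which binds across the cut. Persistence of the first signal with loss of the second supports N-terminal cleavage in the digests.

A Tau-sized Tau-C6g band supports D13 cleavage if it is absent from wild-type cortex and untreated recombinant Tau. Naming Caspase-6 further requires an increase over Tau-only cortex. Finding no band would leave the question open, especially with a blank brain digest, because the antibody can fail on cleaved brain Tau and the blot has not been shown to detect cleavage in vivo.

For now, the legend should read, "Cortical neurons show Tau-C6g immunoreactivity, which does not establish cleavage." Little is known about other staining conditions. Any alternative must leave epitope-free tissue blank and lose its signal on preadsorption.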